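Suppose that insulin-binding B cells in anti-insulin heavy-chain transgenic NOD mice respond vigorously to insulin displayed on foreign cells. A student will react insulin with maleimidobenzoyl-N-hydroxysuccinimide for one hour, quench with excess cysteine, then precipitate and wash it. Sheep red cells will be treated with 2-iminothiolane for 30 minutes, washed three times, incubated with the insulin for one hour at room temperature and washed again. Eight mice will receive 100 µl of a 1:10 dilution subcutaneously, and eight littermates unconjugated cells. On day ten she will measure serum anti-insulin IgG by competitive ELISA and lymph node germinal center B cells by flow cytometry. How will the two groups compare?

I'll trace what each readout needs. Total germinal center B cells will rise in response to sheep red cells, which are strongly immunogenic with or without insulin. Insulin-inhibitable IgG needs insulin attached to those cells, so that insulin-binding B cells receive both a multivalent stimulus and help from T cells against sheep antigens. If no insulin were attached, I would still see handsome germinal centers, with baseline anti-insulin antibody.

So will enough insulin attach? The linker's NHS ester reacts with insulin's amines, leaving a maleimide to react with the thiols that iminothiolane puts on the cells. But she adds excess cysteine in between. Its thiol reacts rapidly with the maleimide to form a stable thioether, and precipitating and washing the insulin will not reverse that. The insulin reaches the cells with its coupling groups already capped, so I expect an almost complete failure of the intended conjugation.

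Could something else rescue it? A little insulin might adsorb or exchange disulfides with the cell thiols, but washing should remove most loose material, and disulfide exchange would be inefficient and tend to disrupt the folded epitope. I would not expect either route to provide the dense display needed, however responsive the mice are.

I therefore expect the groups to look much the same, with strong total germinal center responses in both and anti-insulin IgG at or near the background for these mice. That would say nothing about tolerance. She should omit the cysteine at that stage, remove excess linker by desalting, optionally after quenching the NHS ester with glycine, and promptly add the activated insulin to freshly thiolated cells at about pH 7. Cysteine can be used after coupling. Before injecting, she should confirm surface insulin by staining the cells with an anti-insulin antibody, and she should include an insulin-binding stain in the germinal center panel.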